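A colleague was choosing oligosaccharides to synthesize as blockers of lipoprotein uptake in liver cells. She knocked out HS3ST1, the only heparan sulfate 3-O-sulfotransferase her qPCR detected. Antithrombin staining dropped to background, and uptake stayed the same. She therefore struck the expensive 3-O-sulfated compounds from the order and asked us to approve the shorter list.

Keep those compounds for now. Her result shows only that uptake can do without HS3ST1-dependent, antithrombin-binding sites. Antithrombin recognizes just some 3-O-sulfated motifs, and products can be present when transcripts are undetectable, so most of the modification may remain. Evidence on how much is thin. She should measure it in both genotypes by LC-MS/MS of heparin lyase digests, using labeled standards and including the resistant tetrasaccharides. If heparinase treatment confirms that uptake needs heparan sulfate, she should order pairs differing by one 3-O-sulfate, remembering that extra charge alone can improve competition.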